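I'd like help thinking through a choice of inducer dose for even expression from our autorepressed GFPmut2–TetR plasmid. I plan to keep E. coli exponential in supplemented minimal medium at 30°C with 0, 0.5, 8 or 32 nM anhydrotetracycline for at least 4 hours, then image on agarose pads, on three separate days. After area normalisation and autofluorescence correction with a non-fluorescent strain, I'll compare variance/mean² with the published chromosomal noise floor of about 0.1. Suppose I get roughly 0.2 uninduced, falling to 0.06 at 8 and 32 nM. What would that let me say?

Variance/mean² is dimensionless, so a constant difference in fluorophore brightness, illumination or camera gain cancels. Differences in maturation, growth and cell segmentation need not cancel, which raises the question of whether the low noise merely reflects different methods from the benchmark.

To erase the gap between 0.06 and 0.1, those differences would have to remove about 40% of the normalised variance. Fast-maturing GFPmut2 should add little smoothing, area normalisation removes much of the cell-size contribution, and four hours of exponential growth allows a few doublings to settle. Nothing here suggests a large downward bias, although the floor is itself approximate and condition-dependent, so the exact margin is soft. More importantly, all four doses share the same protein and protocol, so differences from the benchmark cannot explain the threefold fall within the series.

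Background matters most in dim, uninduced cells, where subtracting only the mean autofluorescence would leave its variance behind and inflate the 0.2. The non-fluorescent strain supplies both corrections, and the effect should be small in bright, induced cells.

The result would support saying that expression is even at 8 and 32 nM, with a coefficient of variation of about 24%, compared with 45% uninduced and roughly 32% for the published floor. That is low for a plasmid and consistent with autorepression buffering copy-number variation. Choose 8 nM as the lowest tested dose achieving it, or 32 nM if it provides needed extra expression. A matched chromosomal reporter would be needed only for the stronger claim of outperforming chromosomal expression under identical conditions.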